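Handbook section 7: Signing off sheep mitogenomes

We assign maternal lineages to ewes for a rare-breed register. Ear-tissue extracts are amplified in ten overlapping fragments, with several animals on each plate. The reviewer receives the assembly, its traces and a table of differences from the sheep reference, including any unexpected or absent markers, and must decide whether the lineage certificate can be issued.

1. Map discrepancies from the best-fitting lineage onto the fragments. Sheep mtDNA is inherited intact, so a fragment matching a second lineage suggests mixed samples.

2. Return to the ewe's original extract, because existing amplicons carry any earlier mistake.

3. Amplify and sequence the whole discordant fragment with its overlaps, plus at least one majority fragment that separates the lineages. Cover all ten if DNA allows. Never omit the majority: although it is usually right, it could belong to another ewe, and the discordant fragment would then repeat perfectly.

4. Type each new product independently, so the old assembly cannot bias you. If only the discordant fragment switches, replace all of it, as editing single bases can hide foreign sequence. If the majority switches, resequence everything. Accept private variants when both sides reproduce within one lineage. Persistent disagreement requires checking for contamination or nuclear copies.

5. Review markers, overlap traces and plate-mates before signing, since swaps can affect two certificates. Exchanges between related ewes or poorly described lineages may leave little sign.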